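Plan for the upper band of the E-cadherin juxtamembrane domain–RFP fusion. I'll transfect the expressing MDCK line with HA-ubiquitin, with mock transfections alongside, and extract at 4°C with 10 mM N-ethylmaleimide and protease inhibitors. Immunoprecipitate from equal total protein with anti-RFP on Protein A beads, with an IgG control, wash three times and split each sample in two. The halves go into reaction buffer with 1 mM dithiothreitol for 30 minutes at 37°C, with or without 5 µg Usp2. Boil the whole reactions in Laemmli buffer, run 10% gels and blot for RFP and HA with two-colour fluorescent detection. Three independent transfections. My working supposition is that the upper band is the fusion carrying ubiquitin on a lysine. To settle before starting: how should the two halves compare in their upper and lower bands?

Ubiquitin attached to lysine is held by an isopeptide bond, which Usp2 hydrolyses while leaving the substrate intact. Because the whole reactions are boiled, anything released from the beads still reaches the gel, so the two halves should contain the same total amount of fusion.

One concern is that dithiothreitol and warmth might remove the upper band by themselves. That could happen to a disulfide adduct or a ubiquitin thioester on cysteine, but an isopeptide bond is stable to 1 mM dithiothreitol for 30 minutes at 37°C. Co-precipitated deubiquitinases should be largely inactivated by N-ethylmaleimide, whose alkylation is not reversed under these conditions. Both halves also receive the same buffer and incubation, so any such loss would occur in both and could not mimic a Usp2-dependent difference.

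Conversely, carried-over N-ethylmaleimide could inhibit Usp2, a cysteine protease. It would have to approach the millimolar thiol concentration to escape quenching. Three washes, each diluting roughly twentyfold or more, reduce 10 mM to about a micromolar or less, which the dithiothreitol readily consumes. Five micrograms of enzyme should then be ample for an immunoprecipitate.

If the supposition is right, the half without Usp2 should retain an upper band positive for both RFP and HA, roughly 8–10 kDa above the RFP-only lower band for a single ubiquitin. With Usp2, the upper band should weaken greatly or disappear in both channels, and the lower band should gain approximately the RFP signal lost above while remaining HA-negative. That gain may be hard to see if the modified fraction is small. Mock-transfected samples should show the same collapse of any upper band formed with endogenous ubiquitin, without HA signal. Released HA-ubiquitin will run at or near the dye front of a 10% gel.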